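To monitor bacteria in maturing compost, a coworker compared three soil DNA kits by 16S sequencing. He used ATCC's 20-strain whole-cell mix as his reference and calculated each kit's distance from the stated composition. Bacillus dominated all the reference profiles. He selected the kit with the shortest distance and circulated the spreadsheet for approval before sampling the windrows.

His ranking may favor a kit that under-recovers Bacillus, an important compost genus. That reference product can show roughly five times its labeled Bacillus share even with sound extraction, so losing Bacillus improves the score. He should run every kit in duplicate on this mix and another supplier's whole-cell mock, comparing genera with copy-number-adjusted expectations. If all kits badly skew one mock alike but recover the other, he should report the skewed one and rank on the other. The excess is not well characterized, so he should also test another lot.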